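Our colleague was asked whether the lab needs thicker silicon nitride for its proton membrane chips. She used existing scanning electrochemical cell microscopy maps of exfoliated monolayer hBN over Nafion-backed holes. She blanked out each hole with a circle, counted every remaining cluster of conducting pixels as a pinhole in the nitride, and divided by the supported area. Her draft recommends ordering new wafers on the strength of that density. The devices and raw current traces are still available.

The order should wait until the clusters have been compared with the shape of the crystal. Her count assumes that current outside a hole requires a breach in the nitride. Yet protons can pass through monolayer hBN into the space under a wrinkle and move along it to a hole, probably through trapped water. That can happen on perfect nitride, and thicker wafers would not cure it.

She should redo the count as follows.

1. Confirm the layer count at each cluster. Monolayers conduct readily, two or three layers might give weaker wrinkle signals, and four should give nothing detectable.
2. Collect atomic force microscopy height and adhesion images of the coated devices, because coating itself adds wrinkles. Find ridges a few nanometres high and tens of nanometres wide. Cover the surrounding holes, since a cluster may be fed from outside her map.
3. Reset the background using flat support away from ridges and rims. Expect the noise floor, of the order of 10 fA.
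4. Use only settled current, such as the final 100 ms of a 500 ms dwell. Check that the current between the barrels shows similar wetting at bright and dark pixels.
5. Superimpose current on morphology and follow each cluster's ridge, if it has one. This is the decisive step. Activity tracking a wrinkle to any hole belongs under probable channel transport. It will look as broad as the meniscus, however narrow the ridge.
6. Plot separate histograms of log current for flat support, supported wrinkles, and the wrinkled, rim and featureless areas over holes.
7. Verify that bare Nafion gives far more current and thick hBN gives none.

The candidate pinhole density is then the number of unconnected clusters divided by the supported area examined. Those clusters need investigating for damage before they justify a purchase.

Wrinkle conduction over support rests on very few observations, and its range and usual size are unknown. She therefore cannot sort clusters by brightness or distance from a hole, and must trace each one.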